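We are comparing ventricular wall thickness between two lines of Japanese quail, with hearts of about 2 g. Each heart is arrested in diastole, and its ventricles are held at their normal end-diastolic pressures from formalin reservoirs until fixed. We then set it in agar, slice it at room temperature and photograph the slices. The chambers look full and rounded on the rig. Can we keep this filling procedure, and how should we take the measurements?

A hasty decision to reduce the fill would leave these walls less distended, making them read thicker than they do at your chosen pressures. Reduced filling belongs to small hearts injected with cryo-embedding medium and frozen whole. There, even one stroke volume can rupture the right ventricle, probably because the medium expands against a stiffening wall, so half a predicted stroke volume is used. Your hearts are fixed and sliced at room temperature. Nothing freezes, so go ahead with ordinary pressure fixation.

1. Rinse out the blood, then trim, blot and weigh every heart in the same way. Keep the delay between arrest and fixation short and consistent.
2. Cannulate the ventricles, clear the air from the lines and set each reservoir's height relative to the heart. Use the same left and right pressures for both quail lines.
3. Check for leaks and maintain the reservoir levels throughout fixation, working in a fume hood. Give all hearts the same fixation time.
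4. Align each heart in agar so that the blade passes perpendicular to its long axis. Oblique slices exaggerate thickness.
5. Cut evenly spaced transverse slices and photograph them with a scale in the plane of the cut surface.
6. Choose a consistent level, such as the last two consecutive slices toward the apex that still contain the muscular right atrioventricular valve.
7. With the line identities hidden, average ten measurements along each free wall in each slice. Leave out damaged specimens.
8. To allow for heart size, divide thickness by the equivalent diameter, 2 × √(A/π), where A is the total area of the slice. Average the two slices and compare the lines with each bird as one observation.

Report the pressures and fixation time with your results. Fixation can shrink tissue somewhat, so describe the values as thickness under those standardized conditions.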